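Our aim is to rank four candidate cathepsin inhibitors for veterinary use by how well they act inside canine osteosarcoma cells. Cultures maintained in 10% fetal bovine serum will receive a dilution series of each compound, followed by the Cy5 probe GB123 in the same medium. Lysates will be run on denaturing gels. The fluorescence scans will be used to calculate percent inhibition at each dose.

Inhibition will be calculated from individual validated bands, never from lane totals. GB123 can label serum albumin independently of its warhead, leaving a strong signal near 66 kDa that withstands SDS-PAGE. That signal persists when cathepsins are blocked, so including it would make every compound appear to plateau short of full inhibition.

Each experiment will include vehicle alone, GB123, and the nonreactive amide GB125. Both probes will be applied at 1 µM for four hours, after one hour with either 50 µM JPM-OEt or 0.1% DMSO. JPM-OEt tests the need for protease activity, whereas GB125 tests the need for the warhead.

A band will qualify only if JPM-OEt suppresses it and GB125 leaves it unlabeled. Qualifying bands are anticipated at roughly 24–35 kDa. After local background subtraction and correction for loading, percent inhibition will equal 100 × (1 − treated band intensity / uninhibited band intensity).

Bright albumin in the GB125 lane will not invalidate a run. Since this behavior is only qualitatively documented, a pilot gel will establish its extent in our canine cultures.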